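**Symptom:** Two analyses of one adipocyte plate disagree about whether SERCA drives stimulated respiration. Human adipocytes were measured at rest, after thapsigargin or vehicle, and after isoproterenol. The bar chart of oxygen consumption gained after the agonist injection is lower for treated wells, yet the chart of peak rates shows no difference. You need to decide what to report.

**Likely cause:** Thapsigargin raised resting respiration, shortening the remaining distance to an unchanged peak.

**Fix:** Read three levels from the raw traces: before drug (B), after drug (D), and at the agonist peak (P). Check whether D exceeds B. Then use group means to compute the sensitive fraction, 1 − (P − B)drug / (P − B)vehicle. Avoid subtracting inhibitor-only wells, which recreates the error. Infer dependence only if P − B falls without toxicity. If just P − D falls, report a baseline shift and state that dependence was not demonstrated.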